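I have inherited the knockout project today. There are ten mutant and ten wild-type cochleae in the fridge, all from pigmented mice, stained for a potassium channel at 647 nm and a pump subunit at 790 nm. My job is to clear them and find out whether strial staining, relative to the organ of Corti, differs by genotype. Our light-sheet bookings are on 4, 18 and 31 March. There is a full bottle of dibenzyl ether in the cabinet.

One clearing run would be convenient, and the dyes would probably survive. But I need to think about what the tissue does while it waits. My second and third sets would sit in dibenzyl ether (DBE) for roughly two and four weeks. Past one to two weeks, the stria acquires its own fluorescence at 647 nm and, nearly always, at 790 nm. That could make a mutant with little protein look strongly positive.

Could I balance genotypes across dates? I will, but late ratios would still be inflated. Nearby tissue gives me nothing suitable to subtract, because the glow is local. I have to limit the time in DBE.

Ethyl cinnamate would let me clear once, directly from ethanol and at least overnight, then store everything dark at room temperature for several weeks. However, it leaves more strial pigment, and I have no spare ear for checking that my targets show through. I will do three DBE batches, starting on 1, 15 and 28 March.

For each batch, I will trim away spare bone and vessels and embed in 1% low-melt agarose, with the modiolus perpendicular to the light path. Next come hour-long baths of 20, 40, 60, 80 and 100% ethanol, and a night in fresh 100%. The following day needs three hours in two volumes of dichloromethane to one of ethanol, then neat dichloromethane for 15 minutes, twice. After about a day in DBE they will be ready, and none may wait there beyond a week. I will stay off the rocker throughout to avoid rupturing the organ of Corti, and just invert now and then while dehydrating.

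The remaining ears will stay dark at 4 °C in PBS with azide, which seems safe but has not been validated. The one-week window is itself only a qualitative guide from one laboratory. I will therefore request extra ears for no-primary controls on the same schedule, and plot each region and channel against storage days. If their stria climbs early, I will shorten my window.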